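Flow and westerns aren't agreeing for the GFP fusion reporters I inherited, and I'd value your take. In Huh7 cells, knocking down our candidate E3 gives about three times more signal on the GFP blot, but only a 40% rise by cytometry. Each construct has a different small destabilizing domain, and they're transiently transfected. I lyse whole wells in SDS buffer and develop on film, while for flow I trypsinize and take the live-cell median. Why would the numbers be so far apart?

My best bet is that film exaggerates the change while your flow median understates it.

1. Untransfected cells pull the live-cell median toward autofluorescence. Reanalyze using the mean minus the mock-transfected mean, which better matches a lysate. Next time, cotransfect mCherry and gate on it.
2. Film is nonlinear. Run twofold dilutions of the knockdown lysate beside the control, ideally with digital imaging.
3. The accumulating protein may be misfolded or aggregated, so it blots without fluorescing. Suspect this if the gap varies by domain, and compare soluble and pellet fractions.
4. Whole-well lysates include dying, strongly expressing cells that flow excludes. Split one harvest between both assays to check.

Start with the reanalysis, since you already have the files, then confirm stabilization with a cycloheximide chase.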